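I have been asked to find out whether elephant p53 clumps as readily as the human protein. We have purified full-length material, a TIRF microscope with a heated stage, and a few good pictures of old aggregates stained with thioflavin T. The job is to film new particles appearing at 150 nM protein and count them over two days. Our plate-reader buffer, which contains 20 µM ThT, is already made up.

Dye that is present while a protein assembles can change how much assembles. As little as 10 µM ThT can inhibit dilute human p53, so that buffer could make the elephant protein look falsely resistant. I'll start at 1 µM, which shows single human p53 aggregates without significant disturbance. That value may not transfer, so I'll grow reactions in 0, 0.5, 1, 5 and 10 µM, equalize the dye at the end, and compare counts, areas and intensities. I'll keep the lowest concentration that I can film and that matches dye-free growth.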